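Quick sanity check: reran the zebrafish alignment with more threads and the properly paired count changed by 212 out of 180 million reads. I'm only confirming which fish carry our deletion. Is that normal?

Yes, that's normal. A shift of 212 in 180 million is about one read per million and shouldn't affect which fish you call as carriers. Use either alignment.

If you used BWA-MEM, it estimates insert size separately for each batch of reads, and batch size depends on thread count. Changing threads nudges the limits for a proper pair, so a few borderline pairs switch category. Adding -K 100000000 fixes the batch size for future runs.

To confirm carriers, open the locus in IGV alongside a known wild type, with soft-clipped bases shown:

- For a small deletion, look for several independent reads with the expected gap, approaching half the reads in a heterozygote.
- For a larger one, look for split reads at the breakpoints, pairs mapping too far apart, and depth falling to about half in heterozygotes or near zero in homozygotes.

Avoid filtering on the properly paired flag, since pairs spanning a large deletion often fail it.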